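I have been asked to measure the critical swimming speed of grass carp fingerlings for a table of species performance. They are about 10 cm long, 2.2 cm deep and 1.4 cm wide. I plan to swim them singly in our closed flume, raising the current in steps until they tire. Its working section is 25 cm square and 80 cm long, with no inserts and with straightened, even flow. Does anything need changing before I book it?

The thing to rule out is a section that fits the fish too closely. In 16 cm grass carp, critical speed is nearly a quarter lower when the body fills 9% of the cross-section than when it fills 2%, and the standard correction restores little of that. Confinement may be responsible, or possibly flow disturbed by the inserts that narrow the section. If I were anywhere near the customary 10% limit, I would move to a section giving about 2%, or validate mine against one.

So how much do my fish fill? Treating the body as an ellipse gives π × 2.2 × 1.4 / 4, or about 2.4 cm². The section has 625 cm², which makes the blockage about 0.4%. That is already far roomier than the size I would be moving to. There are no inserts, the flow is even, and 80 cm gives each fish eight body lengths.

A second section would add nothing here. I will calibrate the water speed, hold the temperature steady and run the usual stepped test in the flume as it stands.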